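Recovery erases evidence, so a sampling schedule determines which effects can be found.

Monkey blood cells illustrate this over hours. To stain them for interferon, one must stop its secretion while they are still making it. Sooty mangabey cells shut production down early, and a block applied late makes many responding cells appear silent.

Heart injury in mice illustrates it over days. Proteins from damaged muscle can peak in the blood and disappear before the animal looks ill, probably because release tails off and clearance is rapid. Both assays work properly, yet both mislead when applied after the peak.

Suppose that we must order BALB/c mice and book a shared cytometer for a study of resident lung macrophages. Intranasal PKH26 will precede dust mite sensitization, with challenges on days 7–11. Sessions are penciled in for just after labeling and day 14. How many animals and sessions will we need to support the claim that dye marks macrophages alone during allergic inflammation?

The provisional bookings fall before the disturbance and after it, and replication cannot recover a change that has already reversed. Challenge corresponds to stimulation or dosing, stray dye to the interferon or leaked protein, and day 14 to the late assay. Dendritic cells in this model can be labeled transiently, possibly by engulfment, so this schedule could certify a specificity that lapses midway.

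Book two more sessions, on day 8 and day 11 or 12, because the peak of uptake is uncertain. Allow each three or four labeled allergen-exposed mice, as many labeled saline mice, and one exposed mouse without dye. That adds 14–18 animals. Use one panel throughout, with CD64 and MerTK to distinguish dendritic cells, since monocytes and granulocytes stay negative even when transfer occurs. At the first session, measure alveolar and interstitial labeling separately, expecting substantial dye in both.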